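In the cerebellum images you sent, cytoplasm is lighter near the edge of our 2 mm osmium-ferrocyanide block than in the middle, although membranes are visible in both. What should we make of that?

Going by your description, this is most likely a ferrocyanide gradient. As a separate bath, ferrocyanide can remove osmium from the surface inward, possibly faster from cytoplasm than from membranes. In a 2 mm block it acts longest at the edge, leaving the middle looking more like tissue treated with osmium alone. Visible central membranes are reassuring, since they show that osmium got there.

Compare the same cerebellar layer at both depths with identical imaging settings, because granule and molecular layers naturally look different. Crisp membranes and intact organelles in both support a harmless gradient. Empty-looking profiles and broken membranes at the edge suggest extraction, which calls for shorter or colder incubations. Shrunken dark cells and swollen mitochondria in the middle suggest slow fixation, which calls for better perfusion or thinner pieces.

If you can resolve vesicles and follow parallel fibers in both regions, use the block and normalize the contrast afterwards. Set the imaging dose using the center, where membrane contrast is probably lowest.

If the middle is hard to trace, apply osmium and ferrocyanide separately next time. A short ferrocyanide bath can leave gradients at this size, so follow a validated 2 mm protocol in full, with 17 to 22 hours of ferrocyanide at room temperature and then more osmium. Safe exposure times vary, so check edge and center on a spare block first. Alternatively, reduce one dimension to 1 mm.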